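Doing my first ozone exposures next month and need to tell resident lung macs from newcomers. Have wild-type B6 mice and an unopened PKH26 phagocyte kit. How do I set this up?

Label the airways about five days before ozone, so that any irritation settles. Resident alveolar macrophages will be PKH26-bright, and later arrivals negative or dim.

I'd start with 10 µM dye in the kit's Diluent B, giving 50 µl by oropharyngeal aspiration under isoflurane. Prepare it fresh following the insert, and don't substitute PBS or Diluent C, since B forms the aggregates that phagocytes eat. Pilot this in three mice, aiming for about 80% or more of alveolar macrophages labeled and almost no lavage neutrophils. If labeling is patchy, check your delivery before raising the dose.

A common acute exposure is 0.8 to 2 ppm for three hours, with harvests at 24 and 72 hours. Use five or six mice of one sex per group, with labeled filtered-air controls and a few ozone mice given diluent alone, since ozone changes autofluorescence.

Collect both lavage and digested lung, and stain for viability, CD45, CD64, Siglec-F, CD11c, CD11b, MHCII, Ly6C and Ly6G, leaving PE free for the dye. Newcomers are usually CD11b-high and Siglec-F-low. Read dye and markers together, because residents can raise CD11b and newcomers can eat labeled debris. Dendritic cells (CD11c+ MHCII-high CD64-low) can briefly acquire dye in allergic inflammation and pass for residents. Ozone may differ, so gate them separately and check them at each harvest.

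Airway dye can also label cells in the interstitial macrophage gate, so measure that fraction in your pilot and air controls. Some residents start unlabeled, so unlabeled tissue cells aren't automatically new. If those matter, or dye transfer blurs your gates, use Ms4a3 fate mapping with air controls or thorax-shielded CD45.1 chimeras, which need about eight weeks to reconstitute.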